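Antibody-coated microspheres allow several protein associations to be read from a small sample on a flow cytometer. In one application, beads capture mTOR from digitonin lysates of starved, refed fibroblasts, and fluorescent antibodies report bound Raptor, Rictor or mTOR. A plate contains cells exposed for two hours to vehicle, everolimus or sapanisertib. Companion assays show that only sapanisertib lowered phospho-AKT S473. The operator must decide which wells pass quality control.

A quick review would reject everolimus wells with low Rictor as failed captures, and might suspect a dosing error in sapanisertib wells with normal Rictor. Both patterns can be real. Everolimus can reduce Rictor and Raptor recovery within two hours while sparing phospho-AKT. Sapanisertib, which competes with ATP, can suppress phosphorylation while sparing the associations. Beads report what survives extraction, whereas phosphorylation reflects kinase activity, phosphatases and feedback.

Judge capture by the mTOR signal, and never require constant Rictor. After subtracting background, divide each partner's fluorescence by captured mTOR and express that ratio relative to vehicle. Use at least four matched biological replicates, with starved wells to help reveal whether the drug simply prevented a refeeding increase.

Confirm losses by immunoprecipitation and a denaturing blot, because a masked epitope also dims a bead. Describe confirmed losses as reduced recoverable association. Their mechanism is unresolved and the evidence covers few conditions, so repeat this validation with each new cell type or buffer.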